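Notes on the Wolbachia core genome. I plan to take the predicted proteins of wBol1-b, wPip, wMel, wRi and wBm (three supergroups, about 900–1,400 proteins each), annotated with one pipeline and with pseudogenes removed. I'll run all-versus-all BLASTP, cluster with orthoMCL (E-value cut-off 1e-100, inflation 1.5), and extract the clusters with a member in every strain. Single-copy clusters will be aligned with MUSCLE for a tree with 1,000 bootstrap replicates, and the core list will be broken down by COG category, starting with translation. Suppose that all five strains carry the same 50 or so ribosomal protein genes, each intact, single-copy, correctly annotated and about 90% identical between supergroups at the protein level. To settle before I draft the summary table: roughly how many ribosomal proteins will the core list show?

A BLAST score accumulates along the alignment, so short proteins cannot reach very small E-values, however well conserved they are. At 90% identity each residue contributes just under two bits, and reaching 1e-100 takes roughly 150–200 residues, depending on the BLAST version. Most ribosomal proteins are shorter than that. Their matches will be discarded before clustering, so changing the inflation value cannot recover them.

The core list will therefore show only about 10–15 of the 50, mainly large ones such as S2, S3, L1 and L2. Other short genes will vanish too. I'll rerun at about 1e-5 with an alignment coverage requirement, and check that all 50 appear before drafting the table.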